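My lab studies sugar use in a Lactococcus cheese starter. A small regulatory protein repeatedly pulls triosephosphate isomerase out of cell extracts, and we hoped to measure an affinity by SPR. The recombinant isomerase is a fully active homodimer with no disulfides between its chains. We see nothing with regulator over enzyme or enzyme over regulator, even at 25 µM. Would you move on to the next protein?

Split the isomerase on the chip and inject the regulator again before you move on. Extracts can contain unpaired chains, whereas your active stock is assembled. A regulator that recognizes the contact between chains would fail in both of your experiments.

1. Prepare a sparse, lightly activated amine-coupled surface so that most dimers attach through one chain. Write down the immobilized response.

2. Give 30–60 second pulses of 10 mM glycine, lowering the pH from 3 toward 2 and reading the baseline in running buffer each time.

3. Stop when the response settles at half. For example, 600 RU should become about 300 RU. Without this drop, another flat trace is inconclusive.

4. Run the regulator at 0.05–25 µM.

5. Exclude stickiness by flowing an unrelated protein over this surface, and the regulator over an unrelated protein pulsed identically.

Specific, dose-dependent binding justifies keeping the enzyme as a monomer binder, while a negative after halving justifies moving on. Support for this mechanism is narrow, and binding alone would not show that the chain is natively folded or regulated in cells.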